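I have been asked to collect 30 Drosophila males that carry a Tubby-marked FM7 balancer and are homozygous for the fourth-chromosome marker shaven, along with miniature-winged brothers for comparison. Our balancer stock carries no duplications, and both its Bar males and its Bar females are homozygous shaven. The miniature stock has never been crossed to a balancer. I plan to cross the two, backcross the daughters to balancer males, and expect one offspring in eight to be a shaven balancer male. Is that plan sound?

The Bar males in our stock are already homozygous for shaven, and they live without a duplication. That settles the one worry I would have about combining a Tubby FM7 with a fourth-chromosome marker.

The worry comes from FM7-A, Tb¹, in which a hidden X;4 translocation occurs. Bar and Tubby sit on the large piece, while the X tip and rDNA sit on an unmarked fourth. An affected male with two marked fourths lacks essential X-tip genes and dies, unless the tip is supplied separately. Our males have two marked fourths and no other source of the tip, so their balancer must carry its own. The miniature stock has had no occasion to pick up the translocated fourth either. I can treat the balancer as one chromosome.

First, I will cross virgin balancer females to miniature males. Their Bar daughters will carry the balancer over miniature and be heterozygous for shaven.

Second, I will collect those daughters as virgins and mate them to Bar, shaven males from the balancer stock.

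Third, I will size the cross. Half the offspring should be male, half of those should inherit the balancer, and half of those should be homozygous shaven. That gives 1/2 × 1/2 × 1/2 = 1/8, so 30 males require about 240 offspring on average. I will set up a few extra vials, because counts vary by chance and balancer males are often less vigorous than their brothers.

Finally, I will sort the sons by eye shape, wing size and bristles, keeping the shaven Bar males and their shaven miniature brothers.

A separate test cross would tell me nothing that the stock bottle does not already show. The plan is sound, and I will start collecting virgins.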